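Arsenite treatment is used to test whether cells can gather RNA and protein into stress granules. In prostate cancer cells given an androgen receptor blocker, depleting that receptor slows assembly, but the customary dose conceals this, probably by overwhelming the need for help. A response pushed to its limit says little about the strength behind it.

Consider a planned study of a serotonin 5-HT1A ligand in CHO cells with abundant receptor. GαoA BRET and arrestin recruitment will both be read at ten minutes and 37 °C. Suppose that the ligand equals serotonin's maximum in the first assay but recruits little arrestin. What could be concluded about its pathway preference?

Surplus receptors may act like surplus arsenite, making a weak ligand look as competent as the depleted cells do. It could then be wrongly called G protein-biased. Lowering the ligand dose won't resolve this, since the excess lies in the cells.

D2 GαoA BRET can raise very weak agonists to dopamine's maximum, though laboratories' results differ. For 5-HT1A, check whether a known weak agonist also reaches full height. If so, judge efficacy with a less amplified readout. Fit both pathways to the operational model, subtract serotonin's log(τ/KA) from the ligand's in each, and claim bias only if those differences differ significantly.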